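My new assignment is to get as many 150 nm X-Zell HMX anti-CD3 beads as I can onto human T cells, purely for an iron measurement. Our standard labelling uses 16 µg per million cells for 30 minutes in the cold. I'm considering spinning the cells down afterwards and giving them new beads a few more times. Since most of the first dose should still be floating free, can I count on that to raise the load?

Flat curves with spare beads arise here because binding stalls before the cells are full, for reasons still unsettled. Stopping there could leave me with just a third to a half of the attainable load. So yes, for these beads and cells, more rounds raise loading, and can double or triple it. What isn't established is that they beat one incubation with the same total beads and time. I'll follow the first round with 48 µg, then 16 µg per round, for 30 minutes each, subtract antigen-negative controls, and stop when the load no longer rises.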